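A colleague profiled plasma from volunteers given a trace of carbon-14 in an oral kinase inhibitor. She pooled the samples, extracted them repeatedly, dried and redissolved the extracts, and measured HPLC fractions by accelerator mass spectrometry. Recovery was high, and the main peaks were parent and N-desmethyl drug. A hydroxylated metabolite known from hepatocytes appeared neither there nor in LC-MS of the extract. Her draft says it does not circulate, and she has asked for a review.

Hydroxylation alongside N-demethylation is the detail to stop at. If the hydroxyl sits on the N-methyl group, the metabolite can shed formaldehyde during workup and become the N-desmethyl compound. A label elsewhere in the molecule is still recovered, and it lands in a peak everyone expected. Her LC-MS cannot settle this, because it examined the same extract.

Before finalizing the list, she should thaw untouched aliquots spanning the profiled times, precipitate the protein once in the cold, and skip evaporation. She should promptly run these beside the old extract by high-resolution LC-MS, search for parent plus 15.995 Da and parent minus 14.016 Da, and confirm hits by retention time and fragmentation. Comparing metabolite-to-parent signal ratios will show whether processing removes anything.

If only fresh plasma contains the metabolite, it is circulating but unquantified, and the N-desmethyl figure may cover both compounds. Evidence for such losses is thin, so she should test conversion by taking blank plasma spiked with hepatocyte incubate through both procedures. Meanwhile, her draft should say "not detected in processed extracts."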